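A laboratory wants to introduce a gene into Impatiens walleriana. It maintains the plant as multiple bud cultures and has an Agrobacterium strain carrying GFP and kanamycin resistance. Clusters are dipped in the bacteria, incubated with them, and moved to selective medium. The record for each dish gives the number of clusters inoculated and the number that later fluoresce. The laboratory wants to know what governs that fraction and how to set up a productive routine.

The telling detail is that the explants are impatiens bud clusters, which need unusually long contact with Agrobacterium.

A cluster counts as positive only if its cells receive and express the DNA and the tissue survives. The observed fraction is therefore the chance of survival multiplied by the chance of expression among survivors. Longer co-culture gives more opportunity for transfer, but bacterial overgrowth reduces survival. The customary two or three days is a compromise between these effects.

In these clusters, expression is still close to zero at that point. It remains scarce with five days and reaches roughly three clusters in ten with six or seven. Survival must therefore be protected by something other than an early stop. Nearly dry filter paper does this, restraining the bacteria for up to ten days. The procedure follows from pairing that dryness with the longer wait.

1. Cut 5 mm clusters from cultures two to seven months old that have been subcultured monthly.
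2. Suspend the bacteria at OD600 0.5 in half-strength MS with 30 g/L sucrose and 200 µM acetosyringone, pH 5.4.
3. Immerse the clusters for 30 minutes at room temperature and pipette off the liquid.
4. Put ten in each 100 mm dish on filter paper with about 40 µL of inoculation medium and no agar.
5. **Co-cultivate for six days** at 24°C in darkness, checking for drying and overgrowth.
6. Move them directly to bud multiplication medium with 50 mg/L kanamycin and 250 mg/L carbenicillin. Shoots take five to eight weeks. Elongate them under the same selection and root at 35 mg/L kanamycin.
7. Confirm uniform fluorescence and integration, counting one event at most per starting cluster.

The reason for the delay is unknown, and the timing rests on limited evidence. For a new cultivar or strain, compare three, five, six, seven and nine days, and keep the shortest that gives near-maximal expression with healthy regeneration.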